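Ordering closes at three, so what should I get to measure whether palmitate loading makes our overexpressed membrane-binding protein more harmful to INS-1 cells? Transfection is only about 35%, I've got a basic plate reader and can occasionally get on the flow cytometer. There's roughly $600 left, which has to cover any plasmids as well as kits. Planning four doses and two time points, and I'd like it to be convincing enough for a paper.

Buy a far-red annexin V and use flow, because at 35% transfection, untransfected cells will dilute any plate reader signal. Assuming your protein has a green tag, I'd order these, at roughly these prices:

1. Get annexin V-APC with binding buffer ($250), and borrow DAPI or propidium iodide.
2. Get fatty acid-free BSA and sodium palmitate ($150).
3. Get a control plasmid targeting GFP to the same membrane as your protein, such as GFP-CAAX for the plasma membrane ($100 to $130). Lipid-stressed cells might tolerate any abundant membrane-targeted protein poorly. That's uncertain for palmitate in INS-1, and soluble GFP can't test it. If yours is untagged, cotransfect borrowed GFP.

Try 0.1, 0.2, 0.4 and 0.5 mM palmitate plus vehicle for 16 and 24 hours, keeping BSA at 1% and serum and glucose constant. Compare your protein, the membrane control and soluble GFP in three independent experiments, staggering treatments so both time points share a flow session.

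Collect floating cells, detach gently, and compare death at matched GFP brightness, using GFP-negative cells as an internal control. Track the GFP-positive fraction too, since dying cells lose soluble GFP. Test the construct by palmitate interaction, as your claim is that the combination is worse than expected from either alone. Only sensitization beyond the membrane control's suggests something specific to your protein.

If flow access falls through, count propidium iodide-positive green cells on a fluorescence microscope. Cleaved caspase-3 staining with borrowed antibody would make a good second readout for the paper.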